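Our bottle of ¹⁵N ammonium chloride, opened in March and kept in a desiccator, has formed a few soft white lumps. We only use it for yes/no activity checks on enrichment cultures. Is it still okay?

Yes, it is fine. Ammonium chloride commonly cakes when a little moisture gets in during weighing and the crystals dry together again. The salt is stable at room temperature, and caking does not change its ¹⁵N enrichment. Even a few percent of water would make no difference to a yes/no activity check.

For your next batch:

1. Break up the lumps with a clean, dry spatula and weigh as usual. There is no need to oven dry it.
2. Consider making a stock so that you open the bottle less often. For 100 mM, dissolve 54.5 mg in ultrapure water and make up to 10 mL (the labeled salt is about 54.5 g/mol).
3. Sterilize the stock through a 0.2 µm filter and freeze it in small aliquots at −20 °C. Adding 10 µL per 10 mL of culture gives 100 µM.

Keep the bottle tightly capped in the desiccator, and refresh the desiccant if its indicator has changed color. I would replace the salt only if it became discolored or you suspected contamination, such as from a spatula used for nitrite or nitrate.

If a culture gives an unexpected negative, run a known active one with the same stock. Low biomass, a drop in pH or leftover unlabeled ammonium diluting the tracer would all be likelier explanations than the lumps.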